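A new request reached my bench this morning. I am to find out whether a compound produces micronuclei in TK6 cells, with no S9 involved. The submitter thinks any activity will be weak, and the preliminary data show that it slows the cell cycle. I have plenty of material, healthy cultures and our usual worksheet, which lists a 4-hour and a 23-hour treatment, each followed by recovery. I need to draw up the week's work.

Would I believe a negative from that worksheet? I would not, since oestradiol also slows cycling and can pass both treatments at cytotoxic doses while proving positive after two days. Perhaps the cells must reach mitosis while still exposed. In any case, I cannot count hours in clean medium as hours of treatment.

I will therefore add a 48-hour arm. All three arms get a washout and then 23 hours with 4.5 µg/mL cytochalasin B, which puts my harvests at 27, 46 and 71 hours. Each needs its own controls, kept under a million cells/mL.

I also need separate dose ranges. From cultures without cytochalasin B, I will calculate doublings as log2(final/initial count), allowing for dilution, and choose top doses where 100 × treated/control doublings is near 50.

I will write "negative" only if every arm is valid and negative, and even then marked arrest at washout would leave me questioning the timing. Forty-eight hours is no proven optimum, so I will record it as a precaution drawn from sparse oestradiol evidence.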